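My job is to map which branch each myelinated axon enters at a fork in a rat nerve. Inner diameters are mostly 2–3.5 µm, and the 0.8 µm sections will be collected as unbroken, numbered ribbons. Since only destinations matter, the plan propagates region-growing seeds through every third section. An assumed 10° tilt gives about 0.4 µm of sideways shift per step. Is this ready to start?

Shuffled sections would ruin a route map, but the numbered ribbons take care of order.

What holds my attention is that a long step is being justified by an idealised shape. A tracker that reuses the last known position has to survive every source of displacement, including those left out of the model. The smaller its target, the less it can absorb.

Here 0.4 µm looks comfortable against a radius of at least 1 µm, but that describes a straight, regular tube in a perfectly aligned stack. Real axons wander and change outline, and alignment is never exact. That is probably why seeds miss small interiors even when the geometry promises room to spare. I would be expecting a third of the corrections and getting more than the full series requires.

Below about 4 µm, failures per step climb faster than the image count drops. Every third section means something like 45% more corrections overall, and every second about 35% more. Wanting only destinations doesn't help, because the seed must still survive the whole journey.

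Those sizes may differ with our nerve and program, so any skipping would first need a short trial at all three spacings, with identical axons and length, judged on total stops. I'll amend the plan before starting: inspect paths for jumps at the fork, and trace every 0.8 µm section.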